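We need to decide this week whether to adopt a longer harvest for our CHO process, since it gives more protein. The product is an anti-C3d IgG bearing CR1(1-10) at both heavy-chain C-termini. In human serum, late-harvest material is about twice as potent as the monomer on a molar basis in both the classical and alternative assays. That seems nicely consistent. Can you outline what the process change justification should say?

Your twofold alternative-pathway result is a warning. Intact material should be around 6 to 12 times as potent as monomer there, probably through bivalent C3b binding. Only the classical pathway should sit near two, so its result cannot clear the batch. Hold the change and check for clipped CR1 arms by SDS-PAGE or intact mass. Retest early and late harvests beside monomer, calculating molar IC50(monomer) / IC50(fusion) per pathway. Require provisionally 4 to 15 for alternative and 1 to 3 for classical, until verified lots supply your own limits.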